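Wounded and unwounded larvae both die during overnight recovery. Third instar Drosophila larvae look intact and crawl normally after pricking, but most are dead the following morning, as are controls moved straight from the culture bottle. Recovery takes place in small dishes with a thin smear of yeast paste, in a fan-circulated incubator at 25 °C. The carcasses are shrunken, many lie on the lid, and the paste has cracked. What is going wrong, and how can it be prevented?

The larvae are almost certainly drying out. Shrunken carcasses and cracked paste point to water loss, and the dead controls clear the pricking of blame. The fan dries a thin smear within hours, and larvae that leave it become stranded on the lid.

1. Pour recovery dishes with about 5 mm of 1.5 to 2% agar, plain or made with apple juice, as a water reservoir.
2. Add a pea-sized mound of soft yeast paste and 10 to 20 larvae, transferred with a wet brush.
3. Tape the lids on and put the dishes in a loosely closed box lined with wet paper towels, away from the fan. Avoid standing water in the dishes, since larvae can drown.
4. Choose feeding larvae from within the food. Wandering third instars climb however good the conditions are, and many will pupariate overnight.

Before wounding more, leave unwounded larvae overnight in the old and new setups side by side. In the new one, the paste should stay soft and nearly all should survive. If they die despite staying moist, check the shelf temperature with a separate thermometer and recover them in ordinary food vials with the surface loosened and dampened.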